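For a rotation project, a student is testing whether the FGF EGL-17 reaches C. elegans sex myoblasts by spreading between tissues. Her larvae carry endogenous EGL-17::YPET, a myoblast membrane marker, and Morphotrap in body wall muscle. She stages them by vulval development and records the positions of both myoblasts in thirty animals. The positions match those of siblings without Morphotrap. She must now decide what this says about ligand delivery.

**1. Can she conclude that spreading is unnecessary?**

She cannot, because she has not shown that any ligand was intercepted. Morphotrap captures tagged Wnt but can leave EGL-17::YPET visibly untouched, although the nanobody recognises the tag. The reason is unknown.

**2. What should she build instead?**

She should make muscle display EGL-15(5A), the receptor isoform that EGL-17 requires. She can insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour with Cas9, then cross in her tagged ligand and myoblast marker. She should inspect the muscle, since an intact receptor might signal.

**3. How will she know that it works?**

Spinning disk images should show ligand on muscles near the source only in sink animals. Capture is established for the mNeonGreen fusion, so she must confirm it for YPET. She should then quantify ligand within correctly positioned myoblasts and compare stage-matched groups with a Mann–Whitney test. Misplaced cells are excluded because distance changes uptake. She should expect about half the cells to be misplaced, mostly posteriorly, and reduced ligand even in those that arrive.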